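Electroporation is meant to drive RNA into membrane vesicles. When the vesicles are held on beads, however, RNA also adsorbs to the beads and partly survives cleanup. Pulsed and unpulsed samples then look alike, and a working method appears to fail.

Nitrocellulose, likewise, is used to separate protein-linked RNA from free RNA, but certain products retain some of both. The mechanism is unknown. The shared pattern is that the solid's own contribution gets attributed to the process under study.

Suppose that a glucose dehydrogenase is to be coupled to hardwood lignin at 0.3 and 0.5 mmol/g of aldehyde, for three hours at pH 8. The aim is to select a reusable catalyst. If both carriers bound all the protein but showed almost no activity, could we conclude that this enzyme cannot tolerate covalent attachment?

Both samples share a largely unmodified support, whose effect could swamp the variable being tested. Aldehyde coupling corresponds to the pulse, and lignin to the beads. Because lignin adsorbs protein independently, the conclusion would be unsafe, and a usable enzyme might be abandoned.

Unlike the RNA backgrounds, this one appears to destroy function. Low reactive-group density on lignin can severely depress recovered activity, probably because the uncovered hydrophobic backbone is more harmful than further bonds. Evidence for the trend is limited, so test it by adding a carrier at 1.5 mmol/g, with equal loading and contact time, and assaying the washed solids. Include borohydride-reduced carrier, on which substantial binding would identify noncovalent adsorption.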